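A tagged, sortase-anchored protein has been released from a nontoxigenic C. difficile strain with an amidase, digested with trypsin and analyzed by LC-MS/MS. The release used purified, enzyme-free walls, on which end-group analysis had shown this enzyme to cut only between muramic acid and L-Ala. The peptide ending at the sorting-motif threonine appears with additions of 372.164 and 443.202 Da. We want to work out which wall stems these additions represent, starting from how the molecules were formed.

An observed anchor is whatever sortase built, minus whatever was cut away afterward.

First, consider what was built. The stem normally holds L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala at positions 1 to 4, although the fourth residue may be absent or replaced by Gly. Sortase joins the protein's threonine to mDAP.

Second, consider what could cut it. When intact cells are digested with a presumed amidase such as CD27L, stems can emerge without L-Ala, since cellular hydrolases are present and the enzyme's specificity is only assumed. A trimmed tetrapeptide then passes for a tripeptide of identical formula. Here, however, the walls carry no enzymes, and the cut has been established chemically on that material. Nothing removes position 1, so we can predict ordinary amidase products, which are free of sugars and begin with L-Ala.

Third, calculate the additions. Each amide bond forms with loss of water, so we add residue masses to the peptide ending at threonine:

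Added mass = 71.0371 × Ala count + 129.0426 × Glu count + 172.0848 × mDAP count + 57.0215 × Gly count.

Fourth, match the data. One each of Ala, Glu and mDAP gives 372.164 Da. Position 1 takes the only alanine, making this the tripeptide of positions 1 to 3. A second alanine gives 443.202 Da, which is the tetrapeptide ending in D-Ala.

Fifth, predict the fragments for routine confirmation. Both stems should lose 71.037 Da as the first alanine leaves, and 200.080 Da as alanine and glutamate leave together. The tetrapeptide can also lose its C-terminal alanine as 89.048 Da. Threonine-containing y ions carrying just 172.085 Da identify mDAP as the attachment point. Count only ions that the protein's own residues cannot explain.

We therefore assign the usual tripeptide and tetrapeptide, both starting at L-Ala, with stereochemistry inferred from known wall chemistry.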